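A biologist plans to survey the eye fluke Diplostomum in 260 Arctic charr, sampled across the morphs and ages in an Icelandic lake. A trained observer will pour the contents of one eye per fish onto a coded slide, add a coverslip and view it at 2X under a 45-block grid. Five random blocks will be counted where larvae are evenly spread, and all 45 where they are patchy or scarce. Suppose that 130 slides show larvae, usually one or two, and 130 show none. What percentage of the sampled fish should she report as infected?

Diplostomum larvae enter a fish individually and migrate to one eye or the other. When a fish carries dozens, both eyes almost always contain some, and one eye reliably shows whether it is infected. Here, however, positive eyes usually hold only one or two, so chance division between the eyes matters. A fish with one larva will be missed half the time, and a fish with two about a quarter of the time. Counting all 45 blocks cannot reveal larvae in the unexamined eye.

She should therefore report that 50% of examined eyes were positive, which is only a minimum for the percentage of fish infected. If the two eyes were independent, the chance of both being clear would be 0.5 × 0.5, making roughly 75% of fish infected. Differences in exposure among morphs and ages would make the eyes more alike and bring that figure down somewhat. To report prevalence per fish, she should examine the second eye of the 130 apparently negative charr.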